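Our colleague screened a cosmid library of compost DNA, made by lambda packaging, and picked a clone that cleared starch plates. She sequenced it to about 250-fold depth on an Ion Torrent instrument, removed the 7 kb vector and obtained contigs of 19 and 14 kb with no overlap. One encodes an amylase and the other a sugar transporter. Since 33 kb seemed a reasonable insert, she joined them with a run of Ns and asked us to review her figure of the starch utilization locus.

The figure claims a linkage that has not been shown. Cosmid ligation, like fosmid ligation, can close a circle containing two unrelated fragments separated by two complete vectors. Short reads merge the identical backbones, and removing vector leaves just such a pair of contigs. The length does not help, because her clone would be 40 kb with one backbone or 47 kb with two, and lambda packages roughly 38 to 52 kb.

She should restreak the clone, obtain long reads and assemble the circle with the vector left in. Each backbone must be crossed by reads anchored in unique DNA on both sides. She should then digest with an enzyme that cuts once per backbone and nowhere else. One fragment indicates an ordinary clone, while two that sum to the assembled length confirm a double construct.

If the contigs meet without intervening vector, the joined map can stay. If vector separates them, the amylase and transporter may belong to different organisms and need separate annotation. For now, she should remove the Ns and label the linkage as unknown.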